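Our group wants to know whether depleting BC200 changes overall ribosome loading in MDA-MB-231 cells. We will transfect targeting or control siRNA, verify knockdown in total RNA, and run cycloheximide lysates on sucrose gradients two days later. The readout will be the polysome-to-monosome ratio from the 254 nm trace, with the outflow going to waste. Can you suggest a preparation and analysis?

Use ordinary native gradients. BC200 needs special handling when you want to find it among the fractions, since it runs apart from ribosomes unless the cells are cross-linked. Your measurement comes wholly from the absorbance of the ribosomes, so the position of BC200 never enters it. Sharp native peaks are what you want for integration.

Harvest both groups at similar, subconfluent density after 5 minutes in 100 µg/mL cycloheximide, keeping the drug in the washes and buffers. Lyse on ice with detergent, magnesium and RNase inhibitor, clear the extracts, and layer equal absorbance units on 10–50% sucrose. Spin each knockdown beside its own control, and repeat with at least three independent transfections.

Subtract the trace of a blank gradient. Integrate the 80S peak and the region from disomes onward, applying the same boundary rules to every sample, and divide the polysome area by the 80S area. Compare the ratios within each transfection pair, and report a consistent difference as a change in overall ribosome loading after knockdown.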